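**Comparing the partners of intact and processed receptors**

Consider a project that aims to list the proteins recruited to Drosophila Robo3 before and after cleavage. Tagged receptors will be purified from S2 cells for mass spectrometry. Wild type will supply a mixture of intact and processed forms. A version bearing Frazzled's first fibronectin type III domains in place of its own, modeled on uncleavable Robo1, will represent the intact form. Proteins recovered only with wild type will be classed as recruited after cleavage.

The classification requires baits that differ in cleavage and little else. This chimera retains Robo3's cleavage pattern in culture while losing detectable association with RPTP69d, a phosphatase that raises wild-type surface levels. RPTP69d could thus be listed as cleavage-dependent on false grounds.

Qualify each bait first. Express it in parallel with wild type, with and without RPTP69d. Blot lysates and medium, test co-immunoprecipitation, and calculate the surface fraction as surface-biotinylated Robo3 divided by input Robo3.

If ectodomain release is undiminished, identify the fragment's new terminus by mass spectrometry, try small substitutions around it, and retest. If release falls while lysate fragments persist, those fragments may have formed within cells or in the extract, and shedding should be judged from the medium. If release falls but binding or the RPTP69d-driven surface increase is lost, try a more conservative edit or different swap boundaries, and withhold the label "recruited after cleavage" in the meantime.

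If release falls and both properties survive, use that bait in place of the Frazzled chimera and begin the proteomics.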